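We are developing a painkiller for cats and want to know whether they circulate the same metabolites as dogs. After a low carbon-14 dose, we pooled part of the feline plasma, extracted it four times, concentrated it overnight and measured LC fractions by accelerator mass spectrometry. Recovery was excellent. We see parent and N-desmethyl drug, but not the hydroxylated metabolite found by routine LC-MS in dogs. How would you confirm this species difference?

Most people would inject more of the cat extract on a sensitive mass spectrometer. That cannot find a compound the preparation has already destroyed. Some hydroxylated metabolites break down to the N-desmethyl drug during prolonged handling, keeping their radiolabel, so recovery stays excellent. Your species difference could be a difference in sample treatment. There is little precedent to say how often this happens, so test it directly.

Go back to unpooled frozen cat plasma from the same sampling times. Use a single cold precipitation, leave out concentration, and run high-resolution LC-MS without delay. Include the old extract and identically precipitated dog plasma. Target the known metabolites, particularly those 15.995 Da above and 14.016 Da below parent, and match retention times and fragments. Compare their signals relative to parent across preparations. Also spike blank cat plasma with an incubate containing the metabolite and try both workups.

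If only the gentle preparation reveals it, cats do circulate it. Its amount awaits a calibrated assay that controls stability, and your N-desmethyl figure may represent both compounds.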